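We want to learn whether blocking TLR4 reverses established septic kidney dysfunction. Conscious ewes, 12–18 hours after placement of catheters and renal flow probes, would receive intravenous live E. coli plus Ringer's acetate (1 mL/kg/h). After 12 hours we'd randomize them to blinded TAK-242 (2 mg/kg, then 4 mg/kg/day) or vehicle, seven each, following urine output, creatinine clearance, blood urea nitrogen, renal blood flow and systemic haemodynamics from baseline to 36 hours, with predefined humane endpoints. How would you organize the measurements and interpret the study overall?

I'll start with what these readouts respond to. Urine output reflects filtration minus reabsorption, while urea also follows catabolism and hydration. Measured creatinine clearance comes closest to filtration, although returning urine flow can flush out retained creatinine and briefly inflate it. That dead space is small, so it couldn't sustain an improvement over many hours.

Could TAK-242 raise clearance regardless of infection? To mimic recovery from, say, halved filtration, it would need a substantial renal or circulatory action of its own. It inhibits TLR4 signalling, which should contribute little to healthy filtration, so I think that is unlikely and wouldn't require an uninfected arm. Could fluid balance explain a difference? The Ringer's rate is modest for septic sheep, so some dysfunction may be prerenal, but both arms receive it. Less capillary leak with treatment would be a real benefit, though not a kidney-specific one. If the drug did nothing, I'd expect both arms to deteriorate or recover together.

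I'd record pressures, cardiac output and renal flow continuously from a stable postoperative baseline. I'd collect bladder urine in two-hour periods, pairing collections with plasma creatinine and urea at baseline and every six hours, including immediately before dosing. Alongside these, I'd track fluid balance, haematocrit and lactate. I'd define dysfunction beforehand, confirm it at 12 hours, and make clearance from 12 to 36 hours, adjusted for the 12-hour value, the primary comparison. Ewes reaching humane endpoints should count as poor outcomes.

Overall, the design can answer the question. Sustained recovery of clearance towards baseline, beyond that with vehicle and supported by urine output and urea, would indicate reversal. A plateau while controls worsen would show halted progression, and more urine alone would show only diuresis. Recovery without better pressure or renal flow would argue against improved overall perfusion as the explanation, while leaving the intrarenal mechanism open.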